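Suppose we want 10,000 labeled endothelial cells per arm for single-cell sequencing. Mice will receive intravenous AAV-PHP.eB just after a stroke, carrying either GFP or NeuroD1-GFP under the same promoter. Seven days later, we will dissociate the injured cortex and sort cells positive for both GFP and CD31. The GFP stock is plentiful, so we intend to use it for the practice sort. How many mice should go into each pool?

A pool sized from that practice sort would probably leave the NeuroD1 arm far short of cells. To see why, follow a cell into the collection tube. It must be labeled, be endothelial, and survive preparation.

Let L be the number of labeled cells in the dissected tissue, f the endothelial fraction of those cells, and r the fraction recovered. The yield per mouse is

Y = L × f × r,

and the pool needs n = 10,000 / Y mice, rounded up.

Using one n for both arms assumes that Y stays the same when the cargo changes. Yet a week after stroke and intravenous delivery, f is about 0.5 for GFP alone and about 0.01 for NeuroD1-GFP, which mostly labels neurons. If L and r were equal between arms, then

n(NeuroD1) / n(GFP) = 0.5 / 0.01 = 50.

A pool meant to supply 10,000 cells would supply about 200. Since L and r need not be equal, multiplying by fifty is no substitute for measuring each vector's yield. Healthy mice cannot supply the figure either, as only a few percent of their reporter-labeled cells are endothelial.

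The procedure follows from this.

1. Give each vector to about three stroke mice, using the intended dose, route and injection time. Add a healthy GFP group to reveal the injury's contribution.
2. On day 7, stain matched regions for GFP, CD31, the neuronal marker NeuN, and NeuroD1. Calculate f as cells positive for both GFP and CD31 divided by all GFP-positive cells.
3. Make a provisional estimate of Y and n separately for each vector.
4. Check those yields by cytometry, which captures the preparation losses that sections miss.

Order the NeuroD1 cohort from its own yield, and redesign that arm if the required pool is impractical.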